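A parasitologist who gets a clean sequence from lizard blood naturally assumes a single infection. Yet some primers designed for Hepatozoon prefer its relative Schellackia. When both are present, the relative's product takes over, and the intended parasite goes unrecorded.

Similarly, someone cloning a balanced pool of synthetic DNA expects balanced colonies. For unresolved reasons, many designs can emerge rare or missing, and extra picking barely helps. In both cases, recovery favours certain sequences, so repetition preserves the error.

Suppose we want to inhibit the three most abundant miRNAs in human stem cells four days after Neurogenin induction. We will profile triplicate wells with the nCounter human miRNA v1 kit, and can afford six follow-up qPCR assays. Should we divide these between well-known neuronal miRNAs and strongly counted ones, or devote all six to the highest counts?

Divide them, because this shortlist also depends on one pass through a process that may favour certain sequences. The panel stands where the primers and cloning stood, and an overlooked miRNA, like Hepatozoon, would never be nominated for confirmation. We could validate six real signals and still omit the best target.

The v1 kit can miss miR-124 even when qPCR indicates that it dominates these neurons. The evidence is limited and the reason unknown. Assay miR-124 on the same RNA whatever its count, along with at least two anchors, meaning miRNAs measured well by both methods. For each anchor, multiply its counts by 2^(anchor Cq − miR-124 Cq), where Cq is the qPCR quantification cycle. Average the estimates, replace the failed reading, and recompute all shares and ranks before ordering inhibitors.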